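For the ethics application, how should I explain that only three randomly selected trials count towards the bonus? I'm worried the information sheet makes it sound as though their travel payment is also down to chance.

Describe the two payments separately, putting the guaranteed one first and mentioning chance only under the bonus. For the information sheet, I'd adapt this wording:

1. "You will receive [amount] for travel. This is guaranteed, whatever happens in the task, even if you stop early."
2. "You can also earn a bonus of between [minimum] and [maximum]. At the end, the computer will pick three of your rounds at random, and we will add up the money you earned in those rounds. For example, if you earned £1, £0 and £2, your bonus would be £3 on top of your travel payment."
3. "Any round could be picked, so treat each one as if it counts. You cannot lose any of your own money."

For the committee, you could write: "Travel reimbursement is independent of performance and completion. An additional bonus, capped at [maximum], is calculated from three randomly selected trials. This encourages participants to treat each decision as real, while keeping payments modest and limiting the influence of accumulated earnings on later choices."

Also state when and how each payment is made, and what happens to the bonus if someone withdraws. Before submitting, ask someone outside the study to read the sheet and tell you the least they could be paid. If their answer includes the full travel payment, the wording works.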